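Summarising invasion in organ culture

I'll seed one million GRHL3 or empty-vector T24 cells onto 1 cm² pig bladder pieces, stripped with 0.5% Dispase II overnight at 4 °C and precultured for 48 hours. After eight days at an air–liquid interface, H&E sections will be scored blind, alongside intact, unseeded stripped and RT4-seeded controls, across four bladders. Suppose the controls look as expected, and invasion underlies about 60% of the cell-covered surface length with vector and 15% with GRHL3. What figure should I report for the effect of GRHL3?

I first ask what H&E invasion scoring relies on. It comes from tissue where the tumour's identity is known, whereas here I am assuming that every surface cell on pig stroma is human. Surviving pig urothelium could regrow, resemble a non-invading layer and inflate my denominator.

How much would that take? To turn 60% into 15% by dilution alone, three quarters of the covered length in the GRHL3 pieces would have to be pig, with almost none in the vector pieces. Dispase separates epithelium at the basement membrane, and the unseeded stripped controls stay bare despite having the same time to regrow. Small remnants are possible, but extensive regrowth confined to one arm is implausible.

I also wonder whether GRHL3 simply reduces attachment or spreading. Scoring only cell-covered length largely handles that, although I would give coverage alongside the result.

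I would report that GRHL3 reduced the share of cell-covered surface with underlying invasion from about 60% to 15%, a 75% relative reduction, or 45 percentage points, at day eight. I would calculate the confidence interval from the four within-bladder comparisons and describe the measure as the extent of invasion along the surface, since it does not capture depth.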